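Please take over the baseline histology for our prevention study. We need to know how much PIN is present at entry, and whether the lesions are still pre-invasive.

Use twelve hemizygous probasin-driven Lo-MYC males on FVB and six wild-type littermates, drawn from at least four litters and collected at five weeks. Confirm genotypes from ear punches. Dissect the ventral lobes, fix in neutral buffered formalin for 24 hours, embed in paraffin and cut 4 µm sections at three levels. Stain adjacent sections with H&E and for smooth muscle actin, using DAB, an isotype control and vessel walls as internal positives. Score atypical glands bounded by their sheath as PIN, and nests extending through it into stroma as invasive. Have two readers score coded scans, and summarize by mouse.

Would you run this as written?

My first question is whether there will be lesions to find at five weeks. The probasin promoter responds to androgen, and these males are still maturing, so expression might seem too recent. However, it becomes active in the prostate before full maturity, and MYC-driven PIN develops within the first weeks of life, whereas invasion in Lo-MYC usually takes many months. I would expect early PIN, and even a modest burden would be a valid description of entry. Wild-type littermates help separate normal pubertal proliferation from atypia.

Then I consider what never reaches the slide. Taking ventral lobes leaves out any dorsolateral disease, so the result describes the ventral prostate, but that is a major site of lesions in this model. The lobes are small, though manageable, and 24 hours in formalin should preserve both nuclear detail and actin staining. Three levels could miss a tiny invasive focus, yet they should reasonably represent PIN across twelve animals at an age when invasion is improbable.

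The sheath deserves the closest look, because the classification depends on it. If smooth muscle had not yet formed, contained glands could appear unbounded. It differentiates around the ducts early in postnatal development, however, and should be present by five weeks. The ventral sheath is naturally thin and can look patchy, but the rule requires nests extending into stroma, so a staining gap alone would not count. Adjacent H&E sections and the littermates help identify tangential cuts and normal branches.

Brown signal could also come from something other than sheath. A mouse primary antibody may bring background from detection of endogenous immunoglobulin, which the isotype control would expose. Vessel walls reveal failed staining, and actin-positive reactive stroma is unlikely to be extensive enough this early to imitate an intact boundary.

I would run this as written. I am fairly confident that it will give a sound ventral prostate baseline, with little risk of mistaking developing glands or PIN for invasion.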